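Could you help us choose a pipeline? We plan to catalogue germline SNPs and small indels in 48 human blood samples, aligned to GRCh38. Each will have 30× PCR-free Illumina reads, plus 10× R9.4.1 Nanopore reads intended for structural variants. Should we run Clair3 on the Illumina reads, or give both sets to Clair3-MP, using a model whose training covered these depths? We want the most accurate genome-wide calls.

The usual fear is that the model will meet an unfamiliar coverage mix, but yours was trained on this one.

I would look harder at how unequal the two inputs are. One nearly does the job alone, while the other is thin and error-prone. Whenever such sources are merged, the weaker has few mistakes to repair and a great many correct answers to disturb, and even a trained network may not discount it fully.

Your Illumina reads already settle most sites. Ten or so Nanopore reads will bring poorly supported candidates and conflicting indel lengths in homopolymers and short tandem repeats, while helping in only a small part of the genome. You could end up with a poorer catalogue and trust it more because it used everything.

So start with Illumina alone. Adding 10× R9.4.1 to 30× Illumina can roughly triple the error, with indels suffering most. You would need about 30× Nanopore for an overall gain, and that would lie in SNPs and duplicated regions.

Results differ between labs, so check before committing. Downsample a truth sample excluded from training to your depths, and call it from each platform alone and from both. Score SNPs and indels separately, genome-wide and within homopolymers, tandem repeats and duplications. Switch to joint calling only if (1 − joint F1)/(1 − Illumina F1) is below one for the variants you need.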